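Is an enzyme still inhibited just because its inhibitor is still there? In zebrafish larvae kept in flavopiridol, phosphorylation of the blocked kinase's target falls, then recovers over days despite fresh drug, possibly through feedback. In general, a late measurement under sustained treatment can conceal a strong initial response.

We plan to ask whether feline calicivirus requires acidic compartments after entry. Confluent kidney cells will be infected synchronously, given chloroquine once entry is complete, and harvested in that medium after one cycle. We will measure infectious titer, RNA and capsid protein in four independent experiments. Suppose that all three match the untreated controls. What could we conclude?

Here too, the events of interest come well after treatment begins.

- The larvae correspond to the cultured cells.
- Flavopiridol corresponds to chloroquine.
- Target phosphorylation corresponds to vesicle acidity, which we have not measured.
- The late larval sample corresponds to our only harvest.

We might therefore understate the drug's effect and dismiss a real requirement. Three readouts offer no protection, because they share one schedule.

The worry has a close precedent. In one picornavirus, continuous ammonium chloride leaves yield normal, while first addition during exponential growth sharply reduces it. Recovery of acidity is an unproven explanation there, so checking pH alone is insufficient. Whether calicivirus behaves similarly needs testing.

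Conclude only that yield was unchanged under continuous chloroquine. Then locate the exponential rise and start separate cultures before it, midway, at its end and on the plateau, with matched medium changes and a common harvest. Compare log10(treated/control) across starts. Acidification can be called dispensable only if these additions also do nothing despite verified neutralization.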